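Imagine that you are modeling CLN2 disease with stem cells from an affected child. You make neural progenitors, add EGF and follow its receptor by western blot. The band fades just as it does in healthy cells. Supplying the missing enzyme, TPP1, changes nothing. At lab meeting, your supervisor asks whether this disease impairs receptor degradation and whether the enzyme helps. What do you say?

Say only that these progenitors degrade EGFR. A storage defect can emerge after differentiation and spare EGFR even then, hiding any rescue too. So make neurons, and add a receptor with another entry route, such as the raft-dependent coxsackievirus and adenovirus receptor. Stimulate each receptor separately in healthy, patient and enzyme-treated patient neurons, then compare actin-normalized bands as percentages of baseline. If just one lingers, the defect is cargo-selective, and that receptor is where you look for rescue. Evidence for this pattern is limited, so your experiment must establish whether it applies to CLN2.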